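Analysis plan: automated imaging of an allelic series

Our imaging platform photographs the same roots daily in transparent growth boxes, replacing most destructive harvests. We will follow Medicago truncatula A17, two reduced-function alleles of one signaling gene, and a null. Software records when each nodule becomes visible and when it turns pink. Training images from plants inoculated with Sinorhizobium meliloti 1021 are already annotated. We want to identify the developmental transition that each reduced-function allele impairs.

The most important design choice is to include a second bacterial partner. Daily images sharpen timing, but cannot reveal whether a lag depends on the strain. Because 1021 is suboptimal on A17, it may shift a weak allele's apparent failure earlier while wild-type curves look normal.

1. **Cross genotype with strain.** Every genotype will receive 1021 or the highly compatible S. medicae WSM419 at equal density, in the same run, with box positions randomized. The null provides a reference for complete loss of function and may fail with both.

2. **Examine infection.** Around day 3, companion plants given lacZ-marked bacteria will be stained and scored for curling and threads. Timely primordia do not guarantee normal threads.

3. **Separate the stages.** Primordia, white nodules and pink nodules will be counted around days 4, 10 and 18, adjusted to A17's progress. Microscopy of companion roots will capture primordia the camera misses.

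4. **Test the interaction.** For each count and transition time, we will fit genotype + strain + genotype × strain, accounting for shared boxes and repeated observations. Plants that never reach a transition will be censored in timing analyses. We will report each mutant's difference from A17 within each strain, and how much that difference changes between strains.

5. **Measure function.** At three weeks, companion plants will be assayed for acetylene reduction, in nanomoles of ethylene per milligram of nodule per hour. The pink fraction will accompany this, since a few nodules can fix well while most stay white. Shoots from matching potted plants will be dried and weighed at eight weeks.

6. **Inspect structure.** Pink WSM419 nodules will be sectioned at four weeks to look for scarce uninfected cells, disorganized symbiosomes and excess starch.

7. **Assign stages.** Defects found with both partners will be ascribed to the allele in this system, and those that vary will be reported as strain-dependent. If only one strain yields usable data, we will name it, note any poor compatibility, and leave the general assignment open.

The supporting evidence covers one allele, one background and two strains, and the mechanism is unknown. Each allele will therefore be judged separately.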